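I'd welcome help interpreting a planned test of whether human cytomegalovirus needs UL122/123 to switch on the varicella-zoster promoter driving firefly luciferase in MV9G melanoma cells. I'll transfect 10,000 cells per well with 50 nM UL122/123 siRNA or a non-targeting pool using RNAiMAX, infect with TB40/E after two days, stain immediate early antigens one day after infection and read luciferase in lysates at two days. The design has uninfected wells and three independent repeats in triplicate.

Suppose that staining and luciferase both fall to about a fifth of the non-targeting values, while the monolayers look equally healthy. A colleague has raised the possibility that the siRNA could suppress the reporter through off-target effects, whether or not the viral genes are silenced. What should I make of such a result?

I start with what differs between the two sets of infected wells. Lipid, RNA dose, timing and inoculum are matched, so their effects should largely cancel. Sequence-specific effects would not, which makes your colleague's question reasonable, particularly at 50 nM.

Could that explain this result? The siRNA would have to remove about 80% of the reporter output independently of its target. Seed-mediated repression is usually much milder, and a chance extensive match to luciferase is unlikely and easily checked. More tellingly, suppressing luciferase would not reduce immediate early staining. That separate measurement shows the intended proteins falling a day earlier, by the same amount. A reporter artefact would require this substantial knockdown to have almost no consequence while an unrelated effect happened to match its size.

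I also wonder about an off-target effect on cell number or viral entry, which could lower both readings. Equally healthy monolayers argue against fivefold cell loss, and an accidental fivefold entry block is far less likely than an siRNA silencing the transcripts it was designed against. Comparing basal luciferase in uninfected wells given each siRNA would be a cheap additional check on the reporter.

I would therefore take the result as good evidence that cytomegalovirus needs UL122/123 expression for most of its activation of this promoter. The remaining fifth fits incomplete knockdown. The experiment does not separate IE1 from IE2, or show whether they act directly or through viral genes that they switch on.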